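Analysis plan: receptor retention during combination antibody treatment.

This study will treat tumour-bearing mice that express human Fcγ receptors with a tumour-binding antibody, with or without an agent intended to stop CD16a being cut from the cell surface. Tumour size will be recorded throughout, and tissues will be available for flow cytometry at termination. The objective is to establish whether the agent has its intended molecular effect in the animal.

**Primary endpoint.** The endpoint is CD16a positivity on blood NK cells, calculated per mouse as 100 × CD16a⁺ NK cells / all NK cells.

**Rationale.** Protection is demonstrable only where treatment causes a preventable loss. Cetuximab causes such a loss on circulating NK cells, whereas circulating monocytes may be unaffected. Within tumours, an effective combination can leave NK cells and macrophages with lower CD16a, probably because synthesis and internalisation also govern surface levels. Tumour staining is therefore exploratory, and a low value will not count as failure.

**Allocation and dosing.** About 7–10 mice will be assigned to each of isotype, opsonising antibody, blocker and combination. Each antibody will be given at 0.1 mg on days 5 and 6 and weekly thereafter.

**Acquisition.** Anticoagulated day 21 blood will undergo red cell lysis and prompt, cold staining. The anti-human CD16 clone must first be shown to bind without competition from the blocker. NK cells are defined as live CD45⁺CD3⁻NK1.1⁺ singlets after myeloid exclusion, without reference to CD16. A fluorescence-minus-one control will fix the positive boundary.

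**Ordered comparisons.**

1. Opsonising antibody alone must give lower values than isotype. Otherwise, rescue will be reported as not assessable.
2. If that condition holds, higher values with the combination than with opsonising antibody alone will support blockade.

Acceptance limits will be set after a pilot has estimated both differences.

**Inconclusive results.** NK cells will be stimulated with PMA, with and without blocker. Activity requires both retained surface CD16a and less soluble CD16a. Cells bearing non-cleavable CD16a will control for effects unrelated to shedding, including slightly reduced staining.

**Limitations.** Support for this choice of tissue is confined to one blocker in one model at one time point, and the explanation for the tumour pattern is unproven. Some opsonising antibodies raise blood NK CD16a themselves, so the first comparison will be re-established for every partner antibody.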